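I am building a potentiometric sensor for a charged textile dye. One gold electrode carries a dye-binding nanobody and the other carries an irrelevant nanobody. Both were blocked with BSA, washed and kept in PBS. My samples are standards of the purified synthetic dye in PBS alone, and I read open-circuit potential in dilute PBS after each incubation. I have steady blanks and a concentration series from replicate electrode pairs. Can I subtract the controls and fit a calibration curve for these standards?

Yes, go ahead with the usual subtraction. The hidden error to consider with these electrodes arises when samples contain protein. Contact with proteins can move a BSA-blocked nanobody control's potential even after they wash off, and protein-free blanks miss that movement. Your standards contain only a small molecule and salts, so that trigger is absent and PBS is a properly matched blank. You have no reason to add overnight lysozyme conditioning.

For each electrode, calculate the shift from its own baseline. Plot the sensing and control shifts, as you would in any calibration, to see drift or nonspecific dye adsorption. Then calculate the corrected response as sensing shift minus control shift, and fit it against concentration, treating each pair as one replicate. Keep incubation time, rinsing and reading electrolyte constant throughout.

Place the detection threshold three standard deviations from the mean corrected blank, in the direction of the dye response, and convert it to concentration using the curve. State that the calibration applies to dye in PBS.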